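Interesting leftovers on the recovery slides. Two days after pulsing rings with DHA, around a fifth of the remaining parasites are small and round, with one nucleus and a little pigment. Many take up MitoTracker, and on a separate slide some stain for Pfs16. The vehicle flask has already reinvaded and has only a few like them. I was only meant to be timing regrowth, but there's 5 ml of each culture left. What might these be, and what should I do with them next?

They could be stage I gametocytes, dormant or dying asexuals, or a mixture. Pigment favours gametocytes or stalled trophozoites, since dormant rings usually have little or none, but neither MitoTracker nor a single nucleus separates them. Pfs16 can't settle it either: in the cycle when rings are pulsed, DHA may switch it on without sexual development. How often is uncertain, so see whether they develop.

Even real gametocytes needn't mean DHA induced conversion, since killing asexuals would enrich any already committed survivors.

1. Today, count these cells per 10,000 red cells in both cultures. Similar numbers suggest enrichment, whatever their share of the parasites.
2. Save spare smears, and stain for MitoTracker, Pfs16 and DNA together to see whether the same cells carry both signals.
3. Keep half of each culture for your regrowth timing, diluting the vehicle so it doesn't crash.
4. Give the other halves 50 mM N-acetylglucosamine, feed daily and smear for a week. Gametocytes should become D-shaped within two or three days, then elongate, while dead or arrested forms stay round or disappear. Count only unmistakable gametocytes. Compare the earliest wave, because the vehicle's new rings will contribute younger gametocytes.

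If the treated culture yields more gametocytes per red cell, repeat with replicate flasks before calling it induction. Add N-acetylglucosamine at washout (day 0), divide each flask's day 4 gametocytaemia by its day 1 parasitaemia, and smear again later in case DHA delayed development. If only Pfs16 rises, report marker positivity with conversion unconfirmed. Meanwhile, score regrowth by new rings, since gametocytes will inflate total or MitoTracker counts.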